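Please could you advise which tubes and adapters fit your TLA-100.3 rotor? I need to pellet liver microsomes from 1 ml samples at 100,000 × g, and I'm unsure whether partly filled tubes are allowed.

For 1 ml samples, I would use Beckman's 1.5 ml polypropylene ultracentrifuge microtubes with their matching adapters. I'm not the supplier, so please confirm part numbers, minimum fills and speed limits in the TLA-100.3 manual. The main options are:

1. The 1.5 ml microtubes suit your volume best, but have a reduced speed limit. Ordinary microcentrifuge tubes are not a safe substitute.
2. Thickwall polycarbonate or polypropylene tubes, 13 × 51 mm, need no adapter and hold about 3 ml. They can run partly filled, although low fills may limit speed. Diluting your sample to 2.5 to 3 ml with buffer is an easy solution.
3. Thinwall and Quick-Seal tubes need to be properly filled to avoid collapse, so I would skip them here.

With full-size tubes, 100,000 × g is about 43,000 rpm at the maximum radius, or 49,000 rpm at the average radius. Adapters change the radius, so recalculate if you use them.

Spin your post-mitochondrial supernatant for 60 minutes at 4 °C in a prechilled rotor, balancing opposing tubes by weight. Mark the outer wall to help locate the translucent, reddish pellet. If cytosol or haemoglobin would interfere with your assay, resuspend in 0.15 M KCl and spin again. Store the microsomes in small aliquots at −80 °C in buffer containing 20% glycerol.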